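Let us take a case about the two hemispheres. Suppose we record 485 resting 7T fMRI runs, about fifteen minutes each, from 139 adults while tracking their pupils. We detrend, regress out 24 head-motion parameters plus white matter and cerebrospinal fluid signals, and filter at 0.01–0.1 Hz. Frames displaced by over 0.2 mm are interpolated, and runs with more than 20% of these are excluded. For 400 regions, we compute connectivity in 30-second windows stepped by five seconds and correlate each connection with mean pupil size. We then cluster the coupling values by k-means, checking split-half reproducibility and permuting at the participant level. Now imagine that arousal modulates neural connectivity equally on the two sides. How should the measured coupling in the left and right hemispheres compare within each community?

We first ask whether anything besides neural coupling could separate the hemispheres. Head movement and breathing both vary with drowsiness, so residual motion and brain-wide fluctuations may track pupil size, particularly as we have not regressed out the global signal. To produce a hemispheric difference, however, they would have to affect one side more than the other, in a consistent direction across 139 people.

We have little reason to expect that. Brain-wide fluctuations are largely bilateral, and corresponding left and right regions share the same frames, pupil trace and processing. Motion can be uneven in one run, but we have regressed it out, interpolated the displaced frames and excluded the worst runs. What remains may shift the overall strength of coupling or influence community boundaries, but should do so similarly on both sides. Chance differences shrink with averaging, and permuting by participant keeps repeated runs from exaggerating their significance.

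Within each community, we should therefore find approximately equal coupling in the left and right hemispheres, with asymmetry indices scattered around zero.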